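Two-colour reporters are meant to reveal whether one yeast cell can answer mating pheromone and osmotic stress together. I read that when sorbitol supplies the stress, many cells die, for reasons unknown. They stop making reporters and may glow red, so the responses look mutually exclusive. My general note is that death can imitate a selective shutdown.

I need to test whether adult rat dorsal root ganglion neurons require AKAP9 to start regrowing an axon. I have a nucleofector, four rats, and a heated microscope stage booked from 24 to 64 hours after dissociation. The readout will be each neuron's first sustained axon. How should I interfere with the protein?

My evidence will be something that cells fail to do after long treatment, and any cumulative injury would produce that too. An axonless neuron is my reporter-dark yeast, so a harmful tool would inflate AKAP9's importance.

The yeast can't tell me which tool is harmful. That is a particular fact: the obvious choice, the Golgi-displacing AKAP9 fragment, suits readouts at 24–36 hours but costs too much viability for my film. CRISPR knockout sounds slow, yet here it lowers AKAP9 by 48 hours and blocks initiation through 64.

I'll nucleofect about a million fresh cells with 1 µg each of BFP-marked Cas9 construct and membrane GFP, alongside a non-targeting control. I'll stain spare dishes at 48 hours, compare survival, and score only viable neurons that began without axons.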